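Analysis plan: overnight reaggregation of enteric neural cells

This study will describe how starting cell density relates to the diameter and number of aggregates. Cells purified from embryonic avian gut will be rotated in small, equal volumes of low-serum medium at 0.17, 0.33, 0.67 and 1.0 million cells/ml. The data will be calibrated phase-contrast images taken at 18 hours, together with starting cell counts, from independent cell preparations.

We expect similar diameters at the two lower densities and progressively smaller aggregates at the upper two, with number rising faster than cell input. Assuming either collision-driven enlargement or a fixed, self-limited size would overestimate diameter and underestimate number in dense cultures. Support for this expectation is limited, so we will establish the threshold and magnitude ourselves.

1. We will set densities after the cells recover from sorting. Harvest time, rotation speed and sorted fraction will be identical across conditions, because longer culture, fast rotation and neuronal enrichment can each increase diameter.

2. A pilot at the lowest and highest densities will provide diameters and counts per field. Counts of cells left outside aggregates will help estimate incorporation.

3. Because proliferation is negligible, we will predict relative counts as N2/N1 = (C2/C1) × (f2/f1) × mean(d1³)/mean(d2³), assuming equal packing. N denotes aggregate number, C starting density, f incorporated fraction and d diameter. Each diameter will be cubed before averaging.

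4. Magnification will be chosen for the smallest aggregates in the densest condition, beginning at 20×. Field number will be our target of 50 aggregates divided by the sparsest condition's pilot count per field, rounded up.

5. Inclusion criteria will be fixed before the main run. Small or loose clusters will have their own tally, since discarding them could mask a decline in size.

6. Total counts will come from tiled images of entire samples, because centred fields are unrepresentative.

7. For sizing, aggregates will settle for five minutes. The bottom 20 µl will then be placed in a non-adhesive dish and swirled to gather them centrally.

8. For each preparation, we will plot diameter and aggregates per input cell against density, treating preparations as the replicates. A consistent fall in the first and rise in the second will support our expectation. Smaller diameters without that rise will prompt a check for cell death or incomplete incorporation.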